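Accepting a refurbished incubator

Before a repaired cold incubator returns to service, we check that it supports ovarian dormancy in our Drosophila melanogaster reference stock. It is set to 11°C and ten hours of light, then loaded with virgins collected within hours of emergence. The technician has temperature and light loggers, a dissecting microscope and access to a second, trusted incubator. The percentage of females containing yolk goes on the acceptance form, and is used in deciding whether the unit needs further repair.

1. Load both incubators and sample at weeks 0, 1, 2, 3, 4, 6 and 9. Deep arrest is a passing phase, so one arbitrary date could condemn a sound machine.

2. Dissect four independent groups of ten per unit and date, counting any female with a chamber at stage 8 or beyond. Even forty females leave a 95% margin of about 15 points near 50%, so small differences mean little.

3. Do not reject a unit for early or late yolk alone. Roughly half the females may be positive in the first fortnight, and again by weeks six to nine, because arrest takes hold slowly and fades in continued cold.

4. Find the stock's minimum in the trusted unit, and compare the units there. Expect it near week three, but impose no universal pass mark, since strains differ and the supporting evidence is limited.

5. Move spare females to 25°C at week three. Some mature eggs within a week confirm reversibility.

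6. Accept the unit if its logs meet specification and the curves broadly agree. The logs reveal warming directly, which yolk cannot do.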